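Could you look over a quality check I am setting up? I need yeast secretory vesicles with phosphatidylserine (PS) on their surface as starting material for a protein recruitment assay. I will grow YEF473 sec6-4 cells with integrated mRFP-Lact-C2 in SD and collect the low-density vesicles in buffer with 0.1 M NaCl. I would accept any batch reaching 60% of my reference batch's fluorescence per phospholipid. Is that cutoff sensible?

A batch with no PS could pass it. After growth in SD, vesicles from cho1Δ cells, which make none, still give roughly two-thirds of the parental reading. Move production to YPDA, provided your cells survive the 2 h at 37°C there, because that cuts the background four- to fivefold. In whichever medium you use, prepare matched cho1Δ vesicles alongside, giving all cultures 1 mM ethanolamine if the mutant needs it. Drop the 60% rule, and accept only batches whose replicate readings lie clearly above that PS-free sample.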